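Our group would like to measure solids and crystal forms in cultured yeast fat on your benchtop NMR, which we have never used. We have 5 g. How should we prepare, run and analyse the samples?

Five grams is enough for two tubes, and you can reuse them because the measurement is non-destructive. I would measure a solid fat content curve first, then estimate crystal forms from the raw decays and confirm them by X-ray diffraction.

The fat must be dry and free of solvent and cell debris, since water and solvent count as liquid and debris as solid. Set aside 0.3 g unmelted for diffraction and DSC. Melt the rest, filter warm if cloudy, and put about 2 g into each of two 10 mm tubes, checking the fill height for the probe, typically 3 to 4 cm. Cap under nitrogen if the fat is quite unsaturated.

Run the daily check with the calibration standards, then use the direct method, following AOCS Cd 16b-93. Melt at 80 to 100 °C for 15 minutes, hold at 60 °C for 10 minutes and at 0 °C for 60 minutes. Then measure after 30 minutes each at 10, 20, 25, 30, 35 and 40 °C, reporting that you used the tubes serially. Wipe them dry and transfer quickly. Four scans with a 2 s delay is usual, but use at least 6 s for β fats. If yours resembles cocoa butter, replace the cold step with 90 minutes at 0 °C, 40 hours at 26 °C and another 90 minutes at 0 °C, and allow 60 minutes per reading.

For crystal forms, sample the first 100 µs densely and follow with a CPMG echo train covering the liquid decay, with 16 to 64 scans about 10 s apart. Compare freshly quenched fat, using fewer scans for speed, with fat stored for a day and a week. The α form decays smoothly, while β′ and β both show a dip and need diffraction to separate them.

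Avoid fitting one function per phase, because the α term can absorb β/β′ signal and report α that isn't there. Use reference shapes confirmed by diffraction, or fit non-negative amplitudes of restricted distributions: Gaussians, exp[−½(t/T)²], for α (T of 11 to 13 µs), damped sincs plus exponentials (17 to 45 µs) for β/β′, and exponentials for semisolid (50 µs to 2 ms) and liquid (2 ms to 1.2 s). These ranges are for cocoa butter and may need adjusting, so treat the fractions as semi-quantitative.

Practise on palm oil first, and run DSC early. If your fat is mostly liquid at room temperature, shift the measurements down to 0 to 20 °C.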